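When a T cell discharges its killing granules, the protein CD107a appears briefly on its surface. This can reveal recognition of healthy cells even while the cytokine TNFα stays near background, probably because cytokine production needs a stronger stimulus. A screen using TNFα alone can therefore pass a self-reactive receptor as tumour-specific.

In general, a readout that sets a higher bar than the activity it represents will score some real activity as none.

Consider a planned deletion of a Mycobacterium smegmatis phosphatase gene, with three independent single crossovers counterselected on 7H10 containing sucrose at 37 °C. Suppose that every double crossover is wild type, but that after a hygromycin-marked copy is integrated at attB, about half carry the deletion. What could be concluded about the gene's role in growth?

The experiment substitutes a harder achievement for the one in question. Being able to grow is the counterpart of recognition, and being isolated is the counterpart of making TNFα: it also requires that the mutant arise, compete with wild-type siblings and survive counterselection. The second copy could assist at those stages while being unnecessary afterwards, so the error runs toward false essentiality.

The result would be consistent with a growth requirement, but a deletion recovered only in a merodiploid can still be fully viable. To decide, confirm that the attB copy is the only intact one, and transform that strain with an empty kanamycin-marked vector for the same site. In parallel, use an equal amount carrying the gene. Select on kanamycin alone and screen for hygromycin sensitivity, because doubly resistant colonies probably retain the gene. Confirm its absence by PCR and Southern blot.

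Comparable swaps per microgram establish dispensability under these conditions and deliver the null. Very rare nulls should be sequenced for suppressors. Essentiality is well supported when only the gene-carrying vector swaps in.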